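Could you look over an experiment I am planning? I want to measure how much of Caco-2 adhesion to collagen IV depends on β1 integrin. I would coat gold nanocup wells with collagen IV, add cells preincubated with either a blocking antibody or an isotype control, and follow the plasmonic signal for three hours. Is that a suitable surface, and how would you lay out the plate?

Yes, it is. When the aim is simply to track Caco-2 coverage on nanocups, collagen IV gives less attachment and signal than polyethyleneimine, although that varies by lab and needs a local check. Your question is about binding to collagen IV itself, so replacing it would remove the interaction you are measuring. Coat all test wells and cell-free blanks alike, block with albumin, and include albumin-only wells for background adhesion. Seed equal cell numbers in serum-free medium, subtract the blanks, and compare the antibody and isotype curves. Keep the collagen IV.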